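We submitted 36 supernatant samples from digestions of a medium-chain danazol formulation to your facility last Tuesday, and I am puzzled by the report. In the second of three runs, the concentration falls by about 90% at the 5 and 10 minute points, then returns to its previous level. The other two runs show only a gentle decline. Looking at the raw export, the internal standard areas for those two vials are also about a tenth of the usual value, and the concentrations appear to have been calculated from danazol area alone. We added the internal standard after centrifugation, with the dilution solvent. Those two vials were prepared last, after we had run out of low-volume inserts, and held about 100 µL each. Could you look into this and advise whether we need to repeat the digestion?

You probably do not need to repeat the digestion. The likeliest explanation is that the needle drew short from those two vials, because 100 µL in a standard vial without an insert is too shallow for reliable sampling. As the internal standard went in after centrifugation, precipitation during digestion cannot explain its falling by the same factor as danazol.

The first step is for us to confirm the processing method and recalculate all 36 samples using the danazol to internal standard area ratio. This requires the same internal standard concentration in the calibrants, but you can check now by comparing the ratios in your export. If those two fall in line with their neighbours, the dip is an injection artefact.

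The corrected values should be usable if both small peaks are well above the noise, though reinjection would be better. If the vials are still available and have not evaporated, we can transfer the contents to inserts and rerun them with a standard and a neighbouring sample. Please also send any retained diluted extract. Avoid stored undiluted supernatant, as danazol may have precipitated since.

Should neither route work, report those two points as missing for a documented technical reason and use the other two runs. A repeat is only worthwhile if you need triplicates at those times or the ratios remain low. For future submissions, use inserts or at least 500 µL per vial.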